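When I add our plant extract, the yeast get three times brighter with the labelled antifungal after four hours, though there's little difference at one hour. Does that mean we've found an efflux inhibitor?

Not yet, and the delay makes me suspect something else. A direct efflux inhibitor usually raises accumulation within minutes to an hour. A rise at four hours more likely means that the extract is damaging membranes or killing cells, which then flood with probe. If your probe is an active azole, it can also boost its own uptake after two to three hours, probably by damaging membranes, and the extract may just hasten that. The extract could also be altering growth or sterol composition, or adding its own fluorescence, as plant extracts often do.

Repeat at one, two, three and four hours with a matched solvent control, extract without probe, and a few twofold extract dilutions. For an azole, use the lowest dose that labels clearly, keep the cells in growth medium, as they may stay dark in buffer, and judge efflux within the first two hours. Add propidium iodide, with heat-killed cells as a positive control, and track OD and colony counts. Use microscopy or flow cytometry, because a few very bright dead cells can triple a plate reader average. If the increase disappears after excluding those and subtracting extract fluorescence, you have your explanation.

Then test efflux directly. Load washed, glucose-starved cells with 10 µM rhodamine 6G, wash again, add extract and start the pumps with 2% glucose. Follow dye release into the supernatant for 30 minutes, including a no-glucose control and checking that the extract doesn't quench the dye.

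An inhibitor should slow release at a nontoxic dose and have much less effect on probe accumulation in a pump knockout. If both hold, rule out ATP depletion, which also stops the pumps, and run a fluconazole checkerboard before fractionating.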